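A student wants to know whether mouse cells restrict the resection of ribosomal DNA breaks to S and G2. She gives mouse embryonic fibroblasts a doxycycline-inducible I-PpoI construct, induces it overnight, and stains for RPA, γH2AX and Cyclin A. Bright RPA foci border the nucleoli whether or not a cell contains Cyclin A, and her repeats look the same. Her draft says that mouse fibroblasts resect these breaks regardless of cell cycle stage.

**Question 1. What do her images establish?**

They establish only that both groups can accumulate RPA after a night of nuclease expression. In human cells given I-PpoI mRNA, nucleolar RPA is largely limited to S/G2 for the first 2 hours, but G1 cells start gaining it at about 4 hours. A late sample can therefore miss a strong initial difference. Her repeats share the same timing, so their agreement offers no protection.

**Question 2. What experiment should she run?**

Above all, she needs early samples.

1. Fix at 0, 1, 2, 4 and 6 hours after induction, extending the series if the enzyme appears slowly.
2. Verify comparable early cutting in both Cyclin A groups with γH2AX and, ideally, nuclease staining, since uncut cells would also lack RPA.
3. Define the RPA threshold with catalytically inactive I-PpoI.
4. Count foci inside nucleoli as well as at their rims. Foci can precede caps, and caps alone do not show resection.
5. For each group and time, plot RPA-positive damaged cells divided by all damaged cells.
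6. Make the main comparison at the earliest time when both groups are clearly damaged and S/G2 RPA exceeds background.
7. Confirm that the signal drops with CtIP depletion or MRE11 inhibition and comes with RPA2 Ser4/Ser8 phosphorylation.

**Question 3. What could she conclude if the curves split early and meet later?**

She could report that prompt resection depends on cell cycle stage, and separately that G1 resection emerges after prolonged exposure. Recutting of repaired sites may create persistent breaks that G1 cells eventually resect, but this has not been directly tested, and her curves could not distinguish it from inherently slow G1 resection. The human timings also rest on limited evidence, so she must locate the window in mouse cells from her own series.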